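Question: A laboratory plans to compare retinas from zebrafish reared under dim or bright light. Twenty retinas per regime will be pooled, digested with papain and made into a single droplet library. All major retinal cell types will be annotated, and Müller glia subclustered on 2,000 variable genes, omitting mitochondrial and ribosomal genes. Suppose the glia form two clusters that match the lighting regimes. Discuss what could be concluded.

Model answer: Although many animals contribute, each condition is processed only once. Pooling averages out differences among individuals, but does nothing about errors introduced afterwards, which the whole pool inherits. Clustering can then recover the processing groups. Here those groups are also the lighting groups, so the result could overstate how strongly light affects Müller glia, or suggest an effect where there is none.

Routine gene filters offer incomplete protection. In mouse 10x work, Cmss1 and Cdk8 look like credible markers but can increase across all cell types of one library, and should be excluded with Gm42418 and Malat1. That list rests on observation and cannot be assumed to apply to fish. It gives a reason to search for genes that behave similarly.

The laboratory should compare dim with bright separately in rods, bipolar cells, Müller glia and the other major types. Genes with a log2 fold change above 1 throughout, or below −1 throughout, need review. A coherent set, such as circadian genes, may be real and should remain. A few functionally unconnected genes should be dropped from the variable features before repeating PCA. Clusters that then merge were probably technical. Clusters that keep meaningful markers are provisional states, to be confirmed in independent libraries.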